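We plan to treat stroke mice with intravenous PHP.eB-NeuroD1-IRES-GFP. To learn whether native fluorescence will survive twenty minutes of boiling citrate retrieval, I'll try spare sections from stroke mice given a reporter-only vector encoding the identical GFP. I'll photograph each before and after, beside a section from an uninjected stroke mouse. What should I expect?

Infarct autofluorescence could pass for surviving signal, but your uninjected section covers that.

You are letting a reporter stand in for a therapy, which can mislead when the answer depends on which cells express it. With intravenous PHP.eB at reperfusion, GFP alone labels many vessels, whereas NeuroD1-GFP mostly labels neurons by day 7, for unknown reasons. Your two vectors may well differ like that. However, you are asking how a protein tolerates heat, and both make the same protein. Boiling unfolds it in a vessel just as it does in a neuron.

Expect to lose most or all native fluorescence with either vector. Go ahead with the spare sections, keep exposure constant between photographs, and use an anti-GFP antibody after retrieval if the signal disappears.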